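When stress removes the signal by which cells are recognised, a count based on that signal overlooks the stressed cells.

Some blood analysers, for example, identify neutrophils by their enzyme myeloperoxidase. Isolation makes the cells release it, and the weakly stained ones are logged as monocytes. Counting by nuclear features and checking cell types on a slide avoids the error, because neither depends on the enzyme.

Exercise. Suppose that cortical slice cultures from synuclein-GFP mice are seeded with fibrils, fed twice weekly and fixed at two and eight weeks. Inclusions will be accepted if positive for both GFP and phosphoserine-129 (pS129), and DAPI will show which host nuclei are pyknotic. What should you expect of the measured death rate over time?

Solution. Acceptance depends on pS129, as neutrophil identity depends on the enzyme. In the brains of seeded synuclein-GFP mice, a small subset of inclusions lacks pS129 and often accompanies pyknotic nuclei. The reason is unknown, so the resemblance is one of counting only. Suspect an underestimate at both times, although this is unconfirmed in slices.

The rate might also fall misleadingly. In the living mouse, astrocytes come to hold most inclusions and far outlive affected neurons, a fact that the blood example could not predict.

To check both possibilities, select inclusions by compact or flame-shaped GFP, with pS129 hidden and thresholds from unseeded slices. Then score pS129 and pyknosis separately. If the bias carries over, negative inclusions should show more pyknosis. Stain sister slices for GFAP and NeuN, and report astrocytes and neurons separately at each time.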